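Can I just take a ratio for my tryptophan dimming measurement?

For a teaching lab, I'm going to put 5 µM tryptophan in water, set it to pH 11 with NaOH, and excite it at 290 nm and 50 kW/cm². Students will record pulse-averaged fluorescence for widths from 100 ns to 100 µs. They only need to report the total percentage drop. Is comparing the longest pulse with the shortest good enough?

Yes. The case to watch for is strongly excited tryptophan near pH 2 with little or no buffer. There, fluorescence climbs between 0.5 and 10 µs and could hide the triplet's contribution, so you would add 40 mM HEPES or model proton exchange.

Your students will be at pH 11. Above pH 9.4, that climb gives way to a small decay, so the signal falls as expected. The decay isn't necessarily triplet buildup, but a total drop doesn't depend on its origin. Keep your recipe and have them report 100 × (1 − F_longest/F_shortest).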